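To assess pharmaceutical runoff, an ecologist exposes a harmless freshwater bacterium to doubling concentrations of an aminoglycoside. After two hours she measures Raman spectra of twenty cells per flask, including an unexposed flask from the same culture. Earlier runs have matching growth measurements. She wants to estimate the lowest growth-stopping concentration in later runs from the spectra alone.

Start with what one cell contributes. After background correction and normalisation, subtract that day's unexposed mean to obtain d. Along the drug's spectral signature, suppose d lies at +a with probability u, at −a with probability w, and otherwise at zero.

Ignoring noise, its expectation is a(u − w), whereas its expected square is a²(u + w). Thus, if a third go each way, the average vanishes although most cells have reacted. The information survives in distance from zero, which a single linear threshold cannot capture on both sides.

This suggests a distance-based model. Train a support vector machine with kernel exp(−γ‖d − d′‖²) on full, individual difference spectra from earlier runs, labelled unexposed or growth-inhibited. Tune γ and the cost inside the training folds. Then classify each new cell and take a vote per flask, so that both kinds of responder add together. The concentration where the majority switches estimates the threshold.

Opposing responses are unproven in this species. Look for two tails in principal component scores, and compare voting with averaging on withheld days.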